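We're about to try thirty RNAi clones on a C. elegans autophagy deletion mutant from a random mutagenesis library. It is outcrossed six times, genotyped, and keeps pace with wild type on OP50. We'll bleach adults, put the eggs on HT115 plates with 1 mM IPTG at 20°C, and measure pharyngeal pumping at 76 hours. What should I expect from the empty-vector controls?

Your expectations of this line all come from one environment, and you will measure it in another. A stock can carry damage unrelated to its label, which passes every routine inspection and then gets read as a finding. Wheat mappers meet this when a line that looks cleanly shortened under the microscope still holds a bit of chromosome tip, and so gives false marker positions.

Your routine inspection was growth on OP50. You may well get healthy adults, but you could get weakly pumping larvae and wrongly blame autophagy. Worms with a background mutation in the copper importer chca-1 look nearly normal on OP50, yet need about 95 hours just to reach mid-L4 on empty-vector HT115. That is known from one stock, so I can't give you odds. Your crosses don't settle it, because a mutation 5 cM away survives six rounds 74% of the time.

First time your line, wild type and an independent null to mid-L4 on both foods, allowing five days or more. Keep the bleaching step, since even 1% OP50 can disguise the defect. If only your line lags on pure HT115, switch alleles or outcross until you have lines that match the independent one. Choose the hour for the pumping assay after that.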